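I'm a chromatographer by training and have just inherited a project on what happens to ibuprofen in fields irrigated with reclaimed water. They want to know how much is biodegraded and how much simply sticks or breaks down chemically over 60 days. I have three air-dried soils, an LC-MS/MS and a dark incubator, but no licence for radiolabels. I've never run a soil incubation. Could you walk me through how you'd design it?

I'd incubate live and sterilized portions of each soil side by side, broadly following OECD 307, and extract whole jars at each time point.

1. Sieve to 2 mm and measure pH, organic carbon, texture and water-holding capacity. Rewet to about 45% of capacity and preincubate for two weeks. Air-drying alters the community, so use fresh soil if you can get it.
2. Validate the extraction in each soil, aiming for 70 to 110% recovery. Try acidified acetonitrile with sonication, adding ibuprofen-d3 at extraction, and use negative electrospray.
3. Gamma irradiate half, still moist, at 25 to 50 kGy. Even 50 kGy can leave resistant bacteria alive, especially in dry soil, so incubate a sample of each soil for two weeks, spread a suspension on R2A agar and keep the plates for at least a week. If anything grows, autoclave that batch and retest. Autoclaving alone, for an hour on three successive days, is cheaper but alters sorption more.
4. Weigh out 10 g dry equivalent per jar and spike at about 100 µg/kg with a filter-sterilized aqueous solution, bringing moisture to 50 to 60% of capacity. Include unspiked blanks.
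5. Incubate at 20°C with foam plugs, replacing lost water aseptically each week by weight.
6. Freeze triplicates on days 0, 1, 3, 7, 14, 30 and 60, which makes 126 jars plus blanks. The early points matter because half-lives are often days to a few weeks. Plate soil from spare sterile jars midway and at the end to check for regrowth, which could make biodegradation look like chemical loss.
7. Extract with 10 mM calcium chloride, then solvent, to separate readily available from reversibly sorbed ibuprofen. Monitor hydroxy- and carboxyibuprofen too.
8. Measure sorption coefficients on sterile soil following OECD 106, and incubate spiked sterile soil-water filtrate to check chemical loss in solution.

Fit the decline in total extractable ibuprofen. If it is first order, the live rate constant minus the sterile one estimates biodegradation. Sterile loss combines chemical breakdown with irreversible binding, so report those together.

This design cannot demonstrate mineralization. If they need that, carbon-13 ibuprofen requires no radiolabel licence, though you'd need isotope-ratio analysis. Before committing, run a one-week pilot to check your sampling times.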